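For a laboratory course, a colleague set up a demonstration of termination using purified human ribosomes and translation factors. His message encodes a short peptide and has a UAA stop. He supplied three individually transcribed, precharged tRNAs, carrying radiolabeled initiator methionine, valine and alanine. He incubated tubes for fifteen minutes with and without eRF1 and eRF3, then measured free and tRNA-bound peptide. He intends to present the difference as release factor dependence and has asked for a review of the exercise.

His interpretation is appropriate. Leaving out release factors becomes hard to interpret when ribosomes spend hours with a full set of tRNAs. One that nearly matches the stop codon can apparently be accepted, and the resulting longer reporter may keep its activity. In that setting, dependence is best sought as larger products that resist RNase.

This mixture holds only initiator, valine and alanine tRNAs, none of which is a close match for UAA. Because they were transcribed individually, they bring no other cellular tRNAs along. Ribosomes should therefore wait at the stop with the peptide attached, and the ordinary comparison can go ahead as follows.

1. Divide one master mix among the tubes. Give one set both release factors and the other an equal volume of their storage buffer.

2. Prepare a further reaction lacking an elongation factor, so that students can see the background when no peptide is made.

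3. Sample at the start and at several times up to fifteen minutes. Quench every sample identically, avoiding alkaline conditions, which would free peptide from tRNA chemically.

4. Separate released peptide from peptidyl-tRNA, making sure that unincorporated methionine, whether free or on tRNA, is not counted as product.

5. Subtract background, then divide free peptide by the sum of free and tRNA-bound peptide. This keeps a difference in total synthesis from being mistaken for a difference in release.

6. Repeat with independently assembled reactions, and report the released fractions with their spread.

A substantially larger released fraction with eRF1 and eRF3 can be taught as dependence on those factors. There is no reason to add a search for extended proteins. Experience with such omissions is not uniform across laboratories, so he should verify with the actual class reagents that the peptide stays mostly on tRNA when the factors are absent.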